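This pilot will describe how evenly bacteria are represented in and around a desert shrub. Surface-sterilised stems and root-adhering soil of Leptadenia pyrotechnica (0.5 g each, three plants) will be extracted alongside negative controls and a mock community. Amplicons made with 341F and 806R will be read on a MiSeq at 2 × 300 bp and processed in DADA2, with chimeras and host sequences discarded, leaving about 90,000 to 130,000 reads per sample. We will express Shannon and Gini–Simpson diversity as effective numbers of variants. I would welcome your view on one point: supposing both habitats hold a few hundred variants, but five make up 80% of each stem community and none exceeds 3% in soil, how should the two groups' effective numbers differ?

I read these indices as responding to each variant's share of the amplified 16S sequences. If five stem variants hold 16% each, their squared proportions sum to about 0.13, giving a Gini–Simpson effective number near 8. Spreading the remaining 20% evenly over 300 variants gives a Shannon effective number near 19, and unevenness lowers both. In soil, the 3% ceiling forces both numbers to be at least 33.

Could sequencing depth create that difference? At 90,000 reads, even a variant at 0.01% yields about nine reads. Anything missed carries very little weight in Shannon diversity and almost none in Gini–Simpson, so a range of 90,000 to 130,000 cannot produce a severalfold gap. If the habitats were really equally even, I would see similar values at either depth.

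I also ask what else could look like dominant stem bacteria. These primers amplify plastid and mitochondrial sequences, but those are discarded before the stated depth is reached. Reagent contaminants matter more in low-biomass stems, but any abundant enough to dominate should show in the negative controls. Amplification bias and gene copy number will shift individual shares, though hardly enough to erase this contrast, and the mock community will reveal gross distortion.

I therefore expect much lower effective numbers in stems, roughly 10 to 20 for Shannon and 5 to 8 for Gini–Simpson, against roughly 100 to 250 and 60 to 150 in soil. With similar richness in both habitats, that approximately tenfold gap would correctly reflect lower evenness in the stems.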